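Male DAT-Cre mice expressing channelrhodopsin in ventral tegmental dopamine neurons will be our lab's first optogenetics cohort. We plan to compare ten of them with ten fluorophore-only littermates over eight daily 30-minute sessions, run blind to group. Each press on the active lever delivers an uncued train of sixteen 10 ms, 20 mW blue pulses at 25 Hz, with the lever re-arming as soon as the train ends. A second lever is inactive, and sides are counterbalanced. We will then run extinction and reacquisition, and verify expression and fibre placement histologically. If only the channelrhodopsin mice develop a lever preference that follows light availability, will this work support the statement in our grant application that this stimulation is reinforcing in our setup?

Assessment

Sixteen pulses at 25 Hz last about 0.64 seconds, and immediate re-arming allows a mouse to run trains almost continuously. Blue light warms tissue as well as opening channelrhodopsin, and warming can alter firing. The light is on for 10 ms in every 40 ms, however, so even uninterrupted pressing averages only about 5 mW, and pauses lower that further. Modest local warming is possible, but fluorophore-only mice receive the same light per press. If heat alone were reinforcing, they should also acquire a preference.

Escaping light can also be seen, and mice will sometimes press for a visual change, so a nominally uncued train may carry a cue. That flash is equally available to the controls and cannot by itself explain a preference confined to the channelrhodopsin group. Similarly, the DAT-Cre allele can reduce dopamine transporter expression, but Cre-positive littermates expressing only the fluorophore share that background.

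Dopamine neuron stimulation increases movement, which could raise pressing without reinforcing it. General activation should affect both levers, whereas the proposed outcome is selective for the active one, with sides counterbalanced. Immediate re-arming might inflate counts through repeated presses within a bout. Even so, that would poorly explain a preference that builds across days, declines in extinction and returns with the light.

The stimulation may also release glutamate from some dopamine neurons, and the cells may not follow every pulse at 25 Hz. These points would matter for a claim about a particular transmitter or firing rate. The grant statement concerns only whether this stimulation strengthens the action that delivers it, which requires neither assumption. Histology will confirm where it was applied.

The stated outcome would therefore support, with high confidence, the claim that this stimulation is reinforcing in this setup. Ten mice per group is reasonable for an effect that is usually large, and the blinded comparison, inactive lever, extinction and reacquisition address the credible alternatives. The cohort can be run as designed.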